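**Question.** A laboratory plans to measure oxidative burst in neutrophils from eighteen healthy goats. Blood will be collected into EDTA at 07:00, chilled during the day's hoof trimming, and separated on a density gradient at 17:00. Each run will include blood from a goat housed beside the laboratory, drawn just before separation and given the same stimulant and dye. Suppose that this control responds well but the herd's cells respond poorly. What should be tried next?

**Model answer.** A faulty stimulant or dye is the obvious suspect, but a responding control would clear both.

What the control does not share is a long interval before processing. Biological material carries its own means of destruction, and until that is halted, less and less of the original remains to be detected. In Golgi-Cox staining, unfixed, previously frozen brain digests itself in warm solution, probably before the metal salts penetrate. The sparse neurons that result reflect the preparation rather than the donor.

The herd's neutrophils may similarly be entering apoptosis during their ten hours in the tube. Their burst would read low, and sound goats might be called immunosuppressed. Ice improves the brain stain, but this blood is already cold.

The next thing to try is a shorter wait. In cattle, chilling in EDTA or acid citrate dextrose cannot carry neutrophils through a working day, and isolation should start within three hours of bleeding. Goats need their own test. Draw paired samples from several herd members and isolate immediately, at three hours and at ten. Measure burst and the fraction of neutrophils negative for both annexin V and propidium iodide. If delay is responsible, both should be lower at ten hours. If the three-hour samples match the fresh ones, arrange a driver to have the blood in isolation by 10:00.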